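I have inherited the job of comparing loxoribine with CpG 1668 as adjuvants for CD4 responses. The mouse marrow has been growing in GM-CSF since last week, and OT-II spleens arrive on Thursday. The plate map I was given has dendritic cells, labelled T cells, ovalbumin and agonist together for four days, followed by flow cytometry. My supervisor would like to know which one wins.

What will a low CFSE response mean here? These dendritic cells prime well already, and TLR7/9 ligands add two brakes, nitric oxide and PGE2. A good stimulant could therefore finish below antigen alone. Releasing just the NO brake would leave the prostaglandin holding, and might fool me into dismissing suppression.

So I need the map four times over: with solvent, with 40 μM L-NMMA, with 10 μM indomethacin, and with the pair, all added at plating. Each copy gets its own antigen-only wells as the denominator, because inhibitors boost those too. I also want antigen-free wells and a viability stain, since TLR7 stimulation can kill T cells without antigen. I'll save supernatants for nitrite and PGE2.

The tempting mistake will be to declare whichever does best under both drugs the winner. That only estimates stimulation with the brakes off. I'll report uninhibited suppression and mediator output beside it, since the gentler agonist may do better in vivo. That association is tentative, so my answer stays provisional until we count T cells in mice about eleven days after immunisation.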